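Dear colleague,

Toluidine Blue is meant to reveal pectin in plant cell walls. Yet leaf hairs detached by gentle stirring stay mostly pale after five minutes in it, while vortexed ones turn purple, probably because damage lets the dye in. Given an hour, both stain. A timetable that suits accessible material can fail when molecules have a barrier to cross.

That brings me to your proposal.

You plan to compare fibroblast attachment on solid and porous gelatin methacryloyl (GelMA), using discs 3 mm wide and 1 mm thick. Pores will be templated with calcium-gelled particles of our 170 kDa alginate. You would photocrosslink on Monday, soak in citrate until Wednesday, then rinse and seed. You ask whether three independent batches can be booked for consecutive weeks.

Your Wednesday deadline assumes free passage, much as the five-minute stain does. Here the GelMA stands in for the undamaged cell, and the slow molecule is alginate trying to leave. Citrate undoes its calcium crosslinks, but the long chains probably remain caught in the network. All three batches could agree nicely while reporting the effect of leftover alginate as an effect of pores.

Patience rescues the stain, but alginate of this size can still be present after two days, so I would shorten it. Stir it at 20 mg/mL and 80 °C for three days, covered, aiming for about 16 kDa, which can clear such discs in 48 hours. Dialyze at a 3.5 kDa cutoff and freeze-dry, allowing 8–10 days for a 20 g batch.

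Other labs report mixed results, so schedule a pilot with fluorescein-labeled alginate, heated and unheated. Book the cells once the disc centers lose their signal.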